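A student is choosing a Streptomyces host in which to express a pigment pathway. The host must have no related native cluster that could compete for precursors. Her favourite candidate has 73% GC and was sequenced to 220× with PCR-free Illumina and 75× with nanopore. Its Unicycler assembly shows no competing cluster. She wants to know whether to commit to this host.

Assemble the nanopore reads independently before choosing.

**Why might Unicycler mislead her?** It inherits gaps in the Illumina graph. At this GC content, a tenth of the genome can vanish despite deep sequencing.

**What would clear the host?** She should polish the new assembly with short reads, align both assemblies as DNA, and map raw long reads to known competing clusters. Neither assemblies nor reads should show one.

**Do hybrids always fail?** No. Labs' findings vary, and hybrids can be nearly complete at 30–68% GC, so she must test her strain.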